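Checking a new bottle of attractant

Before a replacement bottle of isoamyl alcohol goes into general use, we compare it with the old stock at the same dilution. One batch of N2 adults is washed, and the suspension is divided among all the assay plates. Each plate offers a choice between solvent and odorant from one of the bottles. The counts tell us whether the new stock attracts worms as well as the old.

Chemotaxis scores are comparable only when the groups start navigating equally fresh gradients. Washed mec-4 worms clump for about 15 minutes, so comparisons involving them require dispersal before odorant is added. This check uses a single N2 suspension, so follow the standard schedule.

1. Apply odorant, solvent and azide at plating, because neither group will lag.
2. Alternate plates between bottles, so that handling order favors neither.
3. Count trapped worms after one hour on every plate, to keep exposure equal.
4. Compare (odor − control) / (odor + control) across replicates, because individual plates vary.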